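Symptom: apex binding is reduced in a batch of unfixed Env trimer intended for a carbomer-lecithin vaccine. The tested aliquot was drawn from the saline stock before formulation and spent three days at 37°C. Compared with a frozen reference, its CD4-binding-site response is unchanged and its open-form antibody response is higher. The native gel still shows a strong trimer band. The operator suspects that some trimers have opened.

Diagnosis: partial opening is the appropriate reading. Wholesale loss is a concern when unfixed Env is warmed in carbomer-lecithin, which can abolish apex and CD4-binding-site signals together within three days. This aliquot was taken before any adjuvant was added, and its preserved receptor-site binding and trimer band fit a change in conformation.

Remedy: remove the open forms on an affinity column carrying an open-form antibody, then repurify by size exclusion. Compare the recovered protein with the frozen reference at equal concentration to confirm that apex binding has returned.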